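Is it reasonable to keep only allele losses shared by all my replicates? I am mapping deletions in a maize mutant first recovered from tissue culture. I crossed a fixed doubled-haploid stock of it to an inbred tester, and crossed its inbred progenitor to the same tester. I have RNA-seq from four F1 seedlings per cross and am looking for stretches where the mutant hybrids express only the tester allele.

Yes, use your agreement filter. It can erase real deletions among vegetatively multiplied plantlets, which may inherit different mixtures of cell lineages. Your seedlings each began as a single zygote, and the fixed doubled-haploid stock gave them all the same mutant chromosomes. An inherited deletion should therefore appear in every replicate.

Select sites heterozygous in all control hybrids, require adequate coverage, and keep runs of allele loss shared by the four mutant hybrids. Confirm these in genomic DNA, because a silenced allele can look deleted in RNA.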